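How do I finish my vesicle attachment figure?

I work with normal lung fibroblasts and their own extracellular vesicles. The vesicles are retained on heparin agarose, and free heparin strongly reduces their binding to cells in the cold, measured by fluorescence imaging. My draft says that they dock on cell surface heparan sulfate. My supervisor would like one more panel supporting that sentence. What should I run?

Most people would add heparinase, reuse the control exposure, and look for dimming. The enzyme is right, but that exposure could hide your result. Fibroblast vesicle binding can climb two- to threefold when heparan sulfate is removed, despite inhibition by heparin. Heparin carries more sulfate and may aggregate vesicles, making it an unreliable stand-in.

Start by imaging a digested test well. Choose settings that stay linear up to five times the mock signal while still detecting a tenth of it.

Then run two arms, each with its own mock. Give cells heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). Separately, give vesicles half those doses overnight at room temperature, repurify by size exclusion, and equalize particle counts. Verify removal by cell staining and vesicle ELISA.

Compare fluorescence per nucleus, and t-test ln(treated/mock) against zero across independent repeats. If vesicle binding rises while a known heparan sulfate ligand loses binding, your sentence should describe a barrier.

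Reports conflict across systems, so see which way your cells go before rewriting.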